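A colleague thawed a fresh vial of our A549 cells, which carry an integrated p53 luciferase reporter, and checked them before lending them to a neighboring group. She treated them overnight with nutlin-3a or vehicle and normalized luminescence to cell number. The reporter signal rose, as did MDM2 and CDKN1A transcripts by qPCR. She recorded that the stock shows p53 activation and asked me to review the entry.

Most people would check that reporter and qPCR agree and then sign off, and here that is right. Such agreement can mislead when an intercalator destabilizes nucleosomes, because both signals may then rise without p53. Results on that effect vary among labs, so anyone testing an intercalator should check with matched p53-deficient cells and an etoposide control. She used nutlin-3a, however, which blocks MDM2 from binding p53 and does not intercalate. There is no reason to suspect histone eviction. I approved the entry, and the cells can go out.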